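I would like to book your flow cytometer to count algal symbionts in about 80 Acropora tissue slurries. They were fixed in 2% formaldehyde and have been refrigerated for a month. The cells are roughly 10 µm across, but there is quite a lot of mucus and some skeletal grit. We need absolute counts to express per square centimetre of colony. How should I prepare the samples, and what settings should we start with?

Wash, disperse and filter the slurries, then count by chlorophyll fluorescence with counting beads. A month in cold formaldehyde is usually fine, though fluorescence fades, so keep them dark. Request a short pilot booking, then allow roughly a day for all 80.

Record each total slurry volume, mix well and take 1 mL. Pellet at 3,000 g for five minutes and resuspend in 1 mL of filtered seawater with 0.01% SDS. Shear the mucus with five to ten passes through a 23 gauge needle, then filter through 35 to 40 µm mesh to remove grit. Dilute to roughly 100,000 to 500,000 cells/mL and add beads last.

Start with 488 nm excitation, triggering on red fluorescence around 690 nm, with logarithmic scales. Gate on red versus forward scatter and check for doublets. Stay below 1,000 events per second and collect about 10,000 cells and at least 1,000 beads. Vortex immediately before each run because symbionts settle quickly.

Divide cell events by bead events, multiply by beads added, and divide by the sample volume in the tube. Multiply by dilution and total slurry volume, then divide by the stripped surface area, measured by wax dipping or scanning.

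Check five unfiltered samples by haemocytometer to reveal preparation losses, and count any stubbornly clumped ones that way too.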